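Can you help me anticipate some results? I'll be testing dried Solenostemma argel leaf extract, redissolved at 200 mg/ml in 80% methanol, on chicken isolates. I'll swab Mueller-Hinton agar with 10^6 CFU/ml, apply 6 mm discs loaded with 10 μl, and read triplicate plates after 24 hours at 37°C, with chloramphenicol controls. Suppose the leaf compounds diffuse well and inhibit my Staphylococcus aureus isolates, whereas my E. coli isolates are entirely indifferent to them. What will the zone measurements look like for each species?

Each disc will carry 2 mg of extract, since 10 μl at 200 mg/ml is applied. As the compounds diffuse outwards, their concentration falls, and the zone edge forms where it is too low to stop the bacteria during the first hours of growth. A susceptible organism therefore leaves a clear ring, while an indifferent one grows up to the paper.

Each disc also receives about 8 μl of methanol, which could in principle add inhibition of its own. To do so, it would have to remain at several percent or more in the surrounding agar for hours. Much of this small volume evaporates while the discs are being prepared, particularly with the usual drying before placement, and the rest quickly disperses. Even 8 μl spread through just 1 ml of agar is under 1%. Methanol should therefore neither create a zone on E. coli nor measurably enlarge one on S. aureus.

Your inoculum is lighter than the standard 0.5 McFarland suspension of roughly 10^8 CFU/ml, so expect a thinner lawn and somewhat larger zones where there is inhibition. Chloramphenicol should give broad zones on susceptible isolates of both species, roughly 20–30 mm or a little more with a 30 μg disc.

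For the extract, S. aureus will show clear zones wider than the 6 mm disc. A rough guess for an active crude extract is 10–20 mm in total diameter, with the exact size depending on potency and the isolate, and triplicates usually agreeing within a millimetre or two. E. coli will grow right to the disc edge on all three plates. Record that as no inhibition, which is 6 mm if your measurements include the disc, or 0 mm of clearing beyond it.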